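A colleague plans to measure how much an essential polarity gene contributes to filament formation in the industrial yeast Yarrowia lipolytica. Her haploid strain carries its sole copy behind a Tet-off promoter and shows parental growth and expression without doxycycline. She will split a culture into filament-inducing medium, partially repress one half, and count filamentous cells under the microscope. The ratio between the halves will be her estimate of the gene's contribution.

Splitting one culture is the standard approach, but it assumes that the untreated half filaments normally, and nothing in this plan tests that. If both halves are impaired, the ratio can look impressive and still undersell the gene.

Her growth and expression checks cannot settle it. In Candida albicans, a strain relying on one Tet-off ARF2 allele looks normal on both while losing about two thirds of its hypha formation without drug. That is a single gene in a diploid of another species, so she needs to find out whether her haploid is affected.

She should count filaments, with and without doxycycline, in three strains: the wild-type parent, her conditional strain, and that strain with an integrated copy bearing the native promoter and terminator. She should confirm that her dose lowers expression with little loss of growth.

Matching untreated counts would justify her ratio. An unrescued difference would call for checking the strain and constructs. A rescued difference belongs to the gene, with both values reported against the parent. I recommend proceeding once the two controls are added.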